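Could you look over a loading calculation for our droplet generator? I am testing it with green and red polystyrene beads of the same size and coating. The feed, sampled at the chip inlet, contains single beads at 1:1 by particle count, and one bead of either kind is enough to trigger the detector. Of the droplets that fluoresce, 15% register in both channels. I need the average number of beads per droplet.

Your double-positive fraction is enough for this job. It would fall short if the two colours contributed unequally. That happens with replicating reporters, where equally delivered genomes can differ in their chance of starting replication, making mixed cells scarce and the estimate too low. Your beads have no such step to pass. They enter in equal numbers and each one is detected, so the shares really are one half.

Here is the plan.

1. Apply the usual relation, λ = 4 artanh(f). Your f of 0.15 gives about 0.60 beads per droplet, including empty droplets.

2. For occupied droplets alone, divide by 1 − exp(−λ), which gives about 1.3 beads.

3. Keep the feed mixed and the droplet size steady, because the formula assumes that beads arrive independently with one Poisson mean.

4. Make several independent runs and bootstrap whole runs for an interval.

If you can also count empty droplets, compare their frequency with exp(−λ), about 55% here, as a check on Poisson loading.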